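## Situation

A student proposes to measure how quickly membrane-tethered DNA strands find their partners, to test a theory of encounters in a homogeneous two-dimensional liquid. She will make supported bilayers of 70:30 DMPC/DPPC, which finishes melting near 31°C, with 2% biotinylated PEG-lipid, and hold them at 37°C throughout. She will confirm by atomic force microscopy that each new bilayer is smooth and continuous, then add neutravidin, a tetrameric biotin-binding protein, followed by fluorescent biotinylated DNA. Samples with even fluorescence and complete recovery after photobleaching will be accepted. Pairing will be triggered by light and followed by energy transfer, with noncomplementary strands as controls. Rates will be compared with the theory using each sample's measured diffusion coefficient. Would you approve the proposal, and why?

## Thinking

What she will write down is the rate at which energy transfer rises. It tests the theory only if strands start out randomly spread and meet through the same motion that photobleaching measures over micrometers.

Leftover gel patches could break that link, but the bare mixture is six degrees above the end of melting and stays there. Holes should appear in the microscopy, and nonspecific association should appear with the noncomplementary strands. Those concerns seem covered.

However, the surface she inspects is not the one she finally uses, because neutravidin arrives afterward. Taking a typical lipid area of 0.6 square nanometers, 2% biotin gives one anchor per 30 square nanometers, about the footprint of one neutravidin. She could therefore build a crowded protein layer. Each tetramer can also bind several anchors and gather them together, which might encourage ordered patches in saturated lipids this close to their transition. The homogeneous liquid could become a field of small clusters just after passing inspection.

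Would her acceptance tests notice? Clusters tens of nanometers across would look evenly fluorescent. Recovery could be complete if they move or exchange members. Using each sample's diffusion coefficient does not fix this, since neighbors within a cluster could pair quickly while long-range transport is slow. The noncomplementary control might show some extra transfer in very tight clusters, but strands can be locally concentrated while still beyond transfer range. Her rate could thus depart from the theory, with every check passed, merely because the sample violated its premise.

I cannot be sure that clusters will form, but at this anchor density I consider the risk serious enough to withhold approval as written. I would ask her to cut the biotinylated lipid to the lowest level giving usable signal, starting around 0.1% or below, and to repeat the atomic force microscopy on the finished protein and DNA surface, in liquid at 37°C. Fast-moving clusters could still escape imaging, which is why the dilution matters. If that sparse, fully assembled surface shows no domains, I would approve the kinetics.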